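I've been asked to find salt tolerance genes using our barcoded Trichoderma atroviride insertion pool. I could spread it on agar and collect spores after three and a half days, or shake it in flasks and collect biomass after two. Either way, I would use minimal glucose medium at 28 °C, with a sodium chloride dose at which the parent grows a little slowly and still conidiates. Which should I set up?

Killing the whole pool isn't a concern, since the dose only slows the parent a little.

What gives me pause is that one option measures a population whose members never come apart. A pooled competition relies on offspring separating and mingling, so that individual luck averages out. Without that, whoever gets established first may take a share that has little to do with genotype.

In a flask, my germlings would become tangled, fused hyphae. That is probably why liquid fitness scores in this fungus correlate at only around 0.1 between replicates. I could spend months on supposedly salt-sensitive mutants that merely started badly. Sporulation puts nuclei back into separate packages that I can mix, and conidia from plates give something nearer 0.6. I can't credit the spores alone, because timing and reference preparation also differ between the methods, and those figures apply to sugars, so salt needs a pilot.

I'll take the plates. Their scores will also reflect the ability to sporulate, but matched plates without added salt will expose mutants that sporulate badly everywhere. I'll revive the pool on supplemented rich agar and split fresh conidia among the reference, salt plates and controls. Once new conidia mature, at about 84 hours, I'll harvest and mix each replicate's crop. If replicates agree and known osmotic stress mutants drop out, I'll scale up, calling hits only where fitness is below −1.5 and the t-like statistic below −3 against both reference and control.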